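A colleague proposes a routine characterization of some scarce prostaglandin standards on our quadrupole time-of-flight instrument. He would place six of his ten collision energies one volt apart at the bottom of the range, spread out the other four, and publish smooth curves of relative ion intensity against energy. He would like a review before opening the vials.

Packing the low end is the usual instinct, but on a Q Exactive HF, lipid mediator spectra often barely change below a normalized collision energy of about 18. That number doesn't translate to your voltages, and your instrument may behave differently. If it has a similar plateau, six settings could yield one spectrum.

First compare replicate scans of each standard at a few well-separated low energies. Keep the low points if they differ beyond scatter. Otherwise, locate where change begins and try moving the spare points above it. Publish measurements within any plateau and fitted values only beyond it.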